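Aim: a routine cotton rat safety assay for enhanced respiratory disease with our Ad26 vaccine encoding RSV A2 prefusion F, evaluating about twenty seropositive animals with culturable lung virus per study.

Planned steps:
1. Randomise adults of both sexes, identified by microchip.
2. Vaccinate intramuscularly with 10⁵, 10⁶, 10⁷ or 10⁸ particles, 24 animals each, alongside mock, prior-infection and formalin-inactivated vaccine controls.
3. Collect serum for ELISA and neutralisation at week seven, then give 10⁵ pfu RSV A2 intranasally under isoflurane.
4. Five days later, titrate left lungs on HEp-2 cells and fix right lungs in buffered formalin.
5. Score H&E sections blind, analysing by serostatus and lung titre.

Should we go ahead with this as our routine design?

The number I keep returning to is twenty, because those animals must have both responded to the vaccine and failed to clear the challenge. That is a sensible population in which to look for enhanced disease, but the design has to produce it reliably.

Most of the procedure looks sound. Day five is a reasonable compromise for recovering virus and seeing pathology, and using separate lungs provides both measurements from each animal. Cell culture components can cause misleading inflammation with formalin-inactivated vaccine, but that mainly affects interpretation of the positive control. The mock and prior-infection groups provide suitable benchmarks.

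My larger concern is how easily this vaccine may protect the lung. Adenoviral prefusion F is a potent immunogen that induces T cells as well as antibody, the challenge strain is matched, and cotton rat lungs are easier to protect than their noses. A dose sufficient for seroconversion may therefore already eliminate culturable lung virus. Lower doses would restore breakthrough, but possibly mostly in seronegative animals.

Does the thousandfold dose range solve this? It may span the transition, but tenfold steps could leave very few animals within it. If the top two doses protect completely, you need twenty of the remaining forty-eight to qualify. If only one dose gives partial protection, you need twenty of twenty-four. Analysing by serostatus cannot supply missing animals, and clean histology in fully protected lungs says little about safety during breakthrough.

Would finer dose spacing be enough? It helps only if there is an interval in which animals have antibody but lack lung protection. Against the matched strain, those two thresholds may almost coincide, so lowering the dose would mostly exchange protected animals for seronegative ones. More inoculum is unattractive too, since it may add background inflammation without overcoming that protection. I need an animal's response to remain detectable while being less effective against the challenge. A subgroup B virus offers that, because immunity raised to A2 F should control it somewhat less well. F is well conserved, however, so strong responses will probably still cross-protect. The mismatch is most likely to help when vaccination is also marginal.

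I wouldn't adopt the present design. I'd challenge with a subgroup B strain at the same 10⁵ pfu, and pilot vaccine doses in two- to threefold steps around 10⁵ to 10⁶ particles to find where most, but not all, animals seroconvert. I'd concentrate the routine study there, keeping a protective-dose group and sizing it from the fraction that is both seropositive and culture-positive. If that fraction were 40%, twenty would take about fifty animals plus a margin.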